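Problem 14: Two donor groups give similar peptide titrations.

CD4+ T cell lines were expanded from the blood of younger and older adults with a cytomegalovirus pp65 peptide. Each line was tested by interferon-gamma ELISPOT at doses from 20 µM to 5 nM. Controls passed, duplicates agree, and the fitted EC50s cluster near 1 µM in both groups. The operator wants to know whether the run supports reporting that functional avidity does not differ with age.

Cause: Each well sums the spots from many clones. The majority sets the EC50, while a sensitive minority adds only a shallow tail at low doses. A 5 nM floor and a single sigmoid can hide that tail.

Remedy: Retest lines at matched expansion and similar specific-cell frequencies, diluting down to 10 pM. Start with 30,000 cells per well in duplicate, plus several no-peptide wells. Define the endpoint beforehand as the lowest dose whose unsubtracted count is at least twice background and about five spots above it, with the preceding higher doses also positive. Compare endpoints by Mann–Whitney test, treating lines positive at the last dilution as tied. Report EC50 second.

Verification: Doubling the response can halve the endpoint without changing avidity. Confirm that backgrounds are comparable and that any tail survives dividing each curve by its top response. Evidence for this readout is limited, and some antigens may show no tail, so repeat several titrations. If the curves simply overlap or shift in parallel, the EC50 comparison stands.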